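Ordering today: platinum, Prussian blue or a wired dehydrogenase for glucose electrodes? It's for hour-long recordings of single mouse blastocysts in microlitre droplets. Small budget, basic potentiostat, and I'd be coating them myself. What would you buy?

I'd buy platinum, with glucose oxidase, BSA and glutaraldehyde. It's cheap, repolishable and the easiest to coat yourself. Prussian blue tends to lose activity in warm, slightly alkaline medium, while a wired dehydrogenase costs more, though it needs no oxygen and avoids making peroxide.

Before ordering, though, check that you can shrink the droplets. A blastocyst consumes roughly 5 pmol of glucose per hour, only a 5 µM change in 1 µL. An electrode drawing 1 nA consumes about 20 pmol per hour itself, so none of the three is likely to work well in that format.

Aim for 50 to 100 nL under oil, with 0.2 to 0.5 mM glucose. Buy two 10 to 25 µm platinum discs and a miniature Ag/AgCl reference, and run at about +0.6 V in a Faraday cage. Your potentiostat will need to resolve about a picoamp. Rinse coatings thoroughly, calibrate in your medium at 37 °C before and after each run, and run embryo-free droplets first. The enzyme consumes glucose and makes peroxide even when disconnected, so keep the coating tiny and away from the embryo.

Peroxide can also accumulate in a still droplet and read as glucose, hiding uptake. How much depends on the setup, so coat the second disc without enzyme and check its current beside the sensor over a full hour. If that rivals the change you expect, you'd need to model peroxide buildup and clearance to recover uptake.

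If your setup can't manage all that, or uptake per hour is all you need, buy hexokinase assay reagents instead. Measuring NADPH fluorescence from nanolitre samples of spent medium on a microscope is the established method for single embryos.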